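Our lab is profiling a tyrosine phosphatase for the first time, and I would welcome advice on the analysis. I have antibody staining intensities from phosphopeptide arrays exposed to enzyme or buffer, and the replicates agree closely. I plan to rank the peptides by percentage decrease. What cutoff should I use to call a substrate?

No cutoff can do that alone. Bound enzyme can shield a peptide from the antibody, and even a catalytically dead protein can push many spots past a strict threshold. Use 1 − (treated signal / buffer signal) to rank well-stained peptides as candidates, then answer three questions.

Is catalysis required? Apply a catalytic mutant at equal concentration. Follow up hits common to both proteins, since cysteine mutants can capture substrates. Check also that 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide prevent the decrease, remembering that both can stop binding too.

Is protein covering the spots? Stain for the enzyme. Also wash enzyme and buffer slides for 20 minutes in 6 M urea, 20 minutes in 3 M urea and then in water before adding the phosphotyrosine antibody. Restored staining points to masking.

Does product form? This matters most. Run solution time courses on leading hits, a random non-hit and a known substrate, quenching with 1% trifluoroacetic acid. Call a hit a substrate when HPLC shows its conversion and the non-hit shows none.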